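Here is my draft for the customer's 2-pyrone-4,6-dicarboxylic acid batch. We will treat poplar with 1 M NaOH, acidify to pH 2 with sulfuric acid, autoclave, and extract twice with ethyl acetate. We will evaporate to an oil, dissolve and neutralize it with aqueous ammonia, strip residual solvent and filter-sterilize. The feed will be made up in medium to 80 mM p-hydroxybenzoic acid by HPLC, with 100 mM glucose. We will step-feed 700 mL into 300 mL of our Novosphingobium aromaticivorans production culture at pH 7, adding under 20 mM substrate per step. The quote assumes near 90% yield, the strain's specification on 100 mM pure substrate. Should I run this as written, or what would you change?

The 90% specification was earned on pure substrate, where the main inhibitor in the feed is also the compound the cells remove. Step-feeding works because each dose disappears before the next arrives. Your substrate loading is comfortable by that standard: 80 mM feed contributes 56 mM to the final litre. Glucose supports growth, pH 7 limits weak-acid toxicity, and ammonia avoids a heavy sodium load.

What differs is everything accompanying the substrate. Sodium sulfate stays largely in the aqueous phase, as do the sugars, and stripping deals with ethyl acetate. None of those worries me. However, alkali also cleaves poplar's acetyl esters, which considerably outnumber its p-hydroxybenzoate esters, and releases assorted phenolics and lignin fragments. At pH 2, acetic acid and many of those phenolics enter ethyl acetate. Evaporation to an oil removes only some of the acetic acid and little of the phenolic material. Once ammonia is added, the remaining acetate is a salt and will resist stripping.

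Your HPLC figure controls none of this. The strain can metabolize several phenolic monomers, but anything it clears slowly will accumulate toward 70% of its feed concentration, however small the steps. Early additions could therefore convert well and later ones stall, with most of the material already committed. Extra product from other aromatics would not rescue an inhibited culture.

The useful difference is that p-hydroxybenzoic acid dissolves readily in hot water and poorly in cold acidic water, whereas acetic acid stays dissolved and much of the tar can be filtered off hot. Exploiting that costs some substrate but brings the feed much closer to the specification's conditions.

I would not run it as written. Crystallize the p-hydroxybenzoic acid from the oil using hot water, filtering hot and washing cold, before neutralizing and feeding as planned. Quote 90% as a pure-substrate benchmark, without guaranteeing it for this batch. Accumulating inhibitors are a substantial risk with the crude oil, although I cannot say how much yield they would cost.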